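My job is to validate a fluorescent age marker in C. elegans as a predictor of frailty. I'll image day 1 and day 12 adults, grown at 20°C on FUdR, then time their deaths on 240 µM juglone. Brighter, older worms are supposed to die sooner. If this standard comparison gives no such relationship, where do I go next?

I'd be calibrating against a benchmark that I assume moves in one direction. If a benchmark doubles back, its extremes can make even a good indicator seem useless. Mine is juglone survival, so unusually sensitive young worms could lead me to reject a marker that tracks later deterioration well.

Day 1 is a risky anchor because resistance can improve until about day 3, and still be higher on day 12 than at the start. Uptake might contribute, but that's untested. Reports of early gains conflict, so I must map ours.

Before changing markers, I'll test days 1, 3, 5, 8 and 12 on one fresh plate batch, scoring three biological replicates of twenty hourly. Paraquat and heat should show whether any reversal belongs to juglone alone. Then I'll judge the marker against the decline after each assay's peak.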